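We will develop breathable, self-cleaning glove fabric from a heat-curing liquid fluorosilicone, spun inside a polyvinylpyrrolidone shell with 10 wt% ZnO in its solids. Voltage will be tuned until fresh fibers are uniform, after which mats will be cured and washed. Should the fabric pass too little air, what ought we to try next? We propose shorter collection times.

The fallback assumes that something well formed midway stays sound to the end. Yet appearance can be preserved while the capacity to finish is lost. Stem-cell-derived pancreatic progenitors can display the expected markers and still produce hardly any insulin-making cells. Here, uniformity is supplied by a temporary shell and says little about the core. If the strands merge on washing, you would blame thickness and merely make thinner films.

With ordinary silicone, ZnO in the shell can abolish airflow even when only about 1 wt% remains, possibly through hindered crosslinking or mixing of the layers. Your fluorosilicone may behave similarly. To find out, compare fusion and airflow in washed mats with several particle-free controls. If only the controls stay open, move ZnO addition to the end. Cure fully, rinse three times in ethanol, and try grafting from 0.1–0.35 mg/mL ZnO in isopropanol, using two hours of 365 nm light at 5 mW/cm², before measuring airflow again.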